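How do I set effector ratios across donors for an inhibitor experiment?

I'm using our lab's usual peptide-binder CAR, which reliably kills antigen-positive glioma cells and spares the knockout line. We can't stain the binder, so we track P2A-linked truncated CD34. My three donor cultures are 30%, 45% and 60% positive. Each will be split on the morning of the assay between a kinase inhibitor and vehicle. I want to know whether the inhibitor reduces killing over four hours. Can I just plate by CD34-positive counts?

Yes, CD34-positive counts are suitable here.

The time to distrust them is when you compare different constructs. One vector can produce abundant marker and very little CAR, so matching marker counts makes an expression failure look like an inferior design. With an unstainable binder, that comparison needs an anti-CD3ζ western blot beforehand.

You are splitting each culture between the two treatments, using a single construct already known to work. Both arms therefore start with the same cells and the same amount of receptor. There is no difference between constructs for the marker to hide, and you can proceed as usual.

1. Count viable cells and confirm the CD34 percentages shortly before plating, since they can drift during expansion.
2. Bring every culture to 30% with untransduced cells from its own donor. The number to add is the starting cell count × (current fraction / desired fraction − 1). For each million cells, add half a million to the 45% culture and one million to the 60% culture.
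3. Calculate total T cells per well as targets × desired ratio / 0.30. With 15,000 targets, a 1:1 ratio takes 50,000 T cells and a 3:1 ratio takes 150,000. Use several ratios so that complete killing does not conceal a drug effect.
4. Prepare one suspension per donor, mix it well, and only then divide it between inhibitor and vehicle. Keep the solvent concentration identical.
5. Include targets alone under both treatments, because the inhibitor may affect the glioma cells directly. Also include untransduced T cells at matching total numbers under both treatments, and check T cell viability at the end.
6. Calculate percent specific killing as 100 × (1 − live targets with CAR cells / live targets with untransduced cells), using controls from the same donor and treatment.
7. Average the replicate wells and compare inhibitor with vehicle within each donor. Your biological sample size is three.

Donors may differ in baseline killing, which is why the paired comparison is the one to report.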